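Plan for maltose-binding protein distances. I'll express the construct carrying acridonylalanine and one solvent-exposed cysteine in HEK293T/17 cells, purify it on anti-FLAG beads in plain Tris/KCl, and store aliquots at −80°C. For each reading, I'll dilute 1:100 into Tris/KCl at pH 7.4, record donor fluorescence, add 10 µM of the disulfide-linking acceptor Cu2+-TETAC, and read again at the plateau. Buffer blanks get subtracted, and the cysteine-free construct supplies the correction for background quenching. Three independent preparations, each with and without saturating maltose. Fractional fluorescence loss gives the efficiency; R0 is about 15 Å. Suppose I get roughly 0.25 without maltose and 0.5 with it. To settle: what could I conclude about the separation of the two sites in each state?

Let's start with what we measure, which is donor dimming. Free copper complex could cause some through collisions or absorption, but both should be small at 10 µM, and our cysteine-free construct corrects for them. Without nearby bound acceptor, we would see essentially no corrected loss. Reading each state against its own starting fluorescence also removes any effect of maltose on donor brightness.

Could oxidised cysteines leave some donors without an acceptor? A plateau wouldn't exclude that. However, a lone exposed cysteine made in the reducing cytosol and stored frozen should remain mostly reactive, and the reagent is in excess. We can size the error using r = R0(1/E − 1)^(1/6). Full labelling gives 18.0 and 15.0 Å, while 90% labelling gives 17.6 and 14.5 Å. We would need roughly 30% unlabelled to shift the distances by 1.5–2 Å, and even then the direction would hold.

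So we can conclude that the probes sit about 18 Å apart without maltose and 15 Å apart with it, moving roughly 3 Å closer. These are effective donor-to-copper distances, averaged over flexible linkers and protein conformations, with a rough uncertainty of 1–2 Å, so they need not equal the backbone separations.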